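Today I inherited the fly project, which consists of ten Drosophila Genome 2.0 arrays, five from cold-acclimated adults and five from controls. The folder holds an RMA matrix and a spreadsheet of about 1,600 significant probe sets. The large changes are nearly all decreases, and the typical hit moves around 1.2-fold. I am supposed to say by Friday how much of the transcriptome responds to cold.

I can't trust that count yet. With such one-sided regulation, RMA may have left an intensity-dependent bend, which could supply most of those little hits. I'll first plot the log2 group difference against average intensity, since an ordinary scatter plot can hide it. I'll also plot each array against r, the per-row mean trimmed by 25% at each end.

If the clouds curve, I need one set of stable genes as an anchor, because fitting everything might flatten real repression. With controls removed and N rows left, I'll rank within arrays and drop the (N − 5000)/4 rows with the highest rank variance. Four such passes, with fresh ranks each time, leave 5,000.

On those alone, I'll fit each array's x − r against (x + r)/2 by lowess with span 0.25, then subtract the interpolated curve from all its values.

I want flatter plots and lower replicate variance before retesting. Friday's answer will give both counts, with vanished hits described as suspect, since I can't prove them false.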